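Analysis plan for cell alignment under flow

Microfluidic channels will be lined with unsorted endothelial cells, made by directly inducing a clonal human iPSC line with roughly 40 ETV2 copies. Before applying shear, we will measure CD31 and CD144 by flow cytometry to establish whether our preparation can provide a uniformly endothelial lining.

Induction usually takes place in rich medium to protect the cells, but mTeSR and LaSR give lower purity than plain DMEM/F12, as does adding insulin. Since labs report differing outcomes, we will compare our usual medium against DMEM/F12 with and without insulin. Nearly confluent monolayers will receive 1 µg/mL doxycycline for three days before we score double-positive percentage and number per input cell. If plain medium is purer at a workable yield, we will use it, tolerate the cell loss and expand in hECSR endothelial medium. Otherwise, our usual medium stays.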